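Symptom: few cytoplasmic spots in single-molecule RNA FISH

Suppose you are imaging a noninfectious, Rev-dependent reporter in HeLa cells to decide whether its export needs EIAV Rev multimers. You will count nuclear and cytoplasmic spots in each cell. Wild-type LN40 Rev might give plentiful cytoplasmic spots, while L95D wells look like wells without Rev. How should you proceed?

Scoring this reporter as multimerization-dependent would claim more than the images show. In human cells, L95D is defective in nuclear localization as well as self-association, and it fails even on short mat RNA, which needs little multimerization. Counting more cells cannot separate the two defects.

To fix the comparison, replace L95D with E109K (LN40 numbering), which localizes normally and supports Mat expression. Prepare wild-type, E109K and no-Rev wells for both your reporter and mat. Record cytoplasmic, nuclear and total counts, then compare the cytoplasmic share across conditions. Image the actual reporter you care about, because E109K does worse on longer RNAs and equally long ones can behave differently.

If E109K reduces reporter export clearly more than mat export, report dependence. If export looks normal, its remaining self-association may be enough. In that case, repeat with L95D carrying a C-terminal SV40 nuclear localization signal, which partly restores localization. Compare it with identically tagged wild type, and report dependence only for a deficit clearly beyond the one on mat.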